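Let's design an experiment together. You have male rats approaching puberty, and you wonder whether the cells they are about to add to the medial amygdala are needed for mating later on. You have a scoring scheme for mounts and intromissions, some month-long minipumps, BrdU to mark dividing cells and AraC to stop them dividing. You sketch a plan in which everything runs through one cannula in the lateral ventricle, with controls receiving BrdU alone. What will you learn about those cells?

You may learn nothing. A month sounds long enough to soak the whole brain, but the drugs are probably cleared before they get far. They act mainly around the ventricles and seem to leave the medial amygdala unlabeled and unsuppressed. Our evidence is qualitative, and I can't give you a safe distance, so you have to measure.

First, move the BrdU into a syringe. Inject every rat intraperitoneally each day of treatment, generally at 50–200 mg/kg, using the least that gives reliable counts and spares growth.

Now you can see the cells. But have you stopped them dividing? Your AraC is still going into the ventricle! So run a pilot against vehicle, and count both the amygdala and a periventricular nucleus. In each, divide the AraC mean by the vehicle mean and subtract that from one. That's your knockdown. If both regions drop, carry on. If neither drops, check your pump and dose. If only the periventricular one drops, validate a local infusion or pick another target. Until amygdala counts fall, normal mating cannot tell you those cells are dispensable.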